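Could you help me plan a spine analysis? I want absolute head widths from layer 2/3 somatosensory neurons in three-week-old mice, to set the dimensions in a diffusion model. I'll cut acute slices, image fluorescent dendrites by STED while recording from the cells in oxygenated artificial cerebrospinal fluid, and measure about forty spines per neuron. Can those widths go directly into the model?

Yes, they can. Rescaling becomes a question after chemical fixation and dehydration, which leave heads in such slices about a fifth narrower than high-pressure freezing does. Even then, results vary by lab and should be checked locally before correcting anything. You'll be imaging cells while recording from them, so your spines are alive and have never been fixed.

Calibrate the pixel size, confirm that your resolution is adequate for the smallest heads, and measure intensity profiles across spines on healthy dendrites. Then enter those widths with no fixation factor.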